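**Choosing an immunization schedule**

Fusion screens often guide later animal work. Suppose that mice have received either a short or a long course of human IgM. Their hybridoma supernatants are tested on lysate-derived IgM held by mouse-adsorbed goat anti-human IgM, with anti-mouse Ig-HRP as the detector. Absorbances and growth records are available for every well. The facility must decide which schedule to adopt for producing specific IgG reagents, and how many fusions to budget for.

The natural first move is to compare the fractions of positive wells. However, the coat may retain antibodies that bind mouse μ chains despite adsorption, so any IgM secretor can score. Short schedules tend to yield more IgM clones and may win for that reason alone.

Establish the true counts first. Rescreen with protein G-HRP, which ignores IgM, on an F(ab')2 coat, since it binds intact goat IgG. Irrelevant mouse IgM must be negative and a known specific IgG positive. Keep the broad conjugate in parallel to catch weak IgG, isotype all hits, and count only lysate-dependent IgG confirmed on purified antigen and on IgM-positive versus IgM-negative cells.

For each schedule, divide confirmed wells by growing wells screened, and compare those yields. To estimate the fusions required, divide the number of candidates wanted by confirmed wells per fusion, allowing extra for cloning losses.

The artifact is thinly documented and varies with the antiserum. Check each lot by running irrelevant mouse IgM in the original assay without lysate, with and without the coat.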